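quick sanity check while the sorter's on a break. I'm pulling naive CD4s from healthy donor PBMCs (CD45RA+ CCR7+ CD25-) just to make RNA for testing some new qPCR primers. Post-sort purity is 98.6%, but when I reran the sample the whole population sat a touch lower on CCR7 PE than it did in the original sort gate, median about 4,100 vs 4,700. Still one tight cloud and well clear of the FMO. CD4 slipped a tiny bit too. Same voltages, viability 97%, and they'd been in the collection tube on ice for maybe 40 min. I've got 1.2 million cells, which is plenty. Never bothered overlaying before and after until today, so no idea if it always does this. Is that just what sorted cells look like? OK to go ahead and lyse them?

Yes, that's what sorted cells normally look like, so go ahead and lyse them. A drop of about 13% in the median is unremarkable on reanalysis. Some antibody comes off once the cells are diluted in sheath and collection buffer, and the first pass through the lasers can bleach a little of the dye. CD4 slipping too fits with that, and one tight cloud at 98.6% purity and 97% viability is a good sort.

Spin them at about 400 g for 5 to 10 minutes in the cold, remove the supernatant thoroughly, and lyse in 350 µl of RLT with beta-mercaptoethanol or 1 ml of TRIzol. Vortex well, then extract or freeze at -80 °C. Resting naive cells carry little RNA, so expect several hundred nanograms to perhaps a microgram, and elute in a small volume. Include a DNase step and a no-RT control, since the primers are untested.

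If any of your targets are activation genes, such as IL2 or IFNG, stimulate a portion for a few hours before lysing, or good primers may look like failures.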